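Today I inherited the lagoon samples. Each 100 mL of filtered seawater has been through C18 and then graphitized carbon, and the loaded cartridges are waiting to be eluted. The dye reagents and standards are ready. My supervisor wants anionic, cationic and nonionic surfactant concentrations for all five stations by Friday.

I'll need two vials per station. One shared vial would let the anionics from C18 mask the cationics from carbon, perhaps completely, while the cationics would make nonionics read high. The cartridges give me a partial separation, and I should keep it. So I'll dry and redissolve each eluate alone, then run all three assays on both. For each class, I'll multiply blank-corrected concentration by extract volume, add the two amounts, and divide by 100 mL. Some masking may survive, so I'll check with a cationic spike before interpreting any nondetect.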